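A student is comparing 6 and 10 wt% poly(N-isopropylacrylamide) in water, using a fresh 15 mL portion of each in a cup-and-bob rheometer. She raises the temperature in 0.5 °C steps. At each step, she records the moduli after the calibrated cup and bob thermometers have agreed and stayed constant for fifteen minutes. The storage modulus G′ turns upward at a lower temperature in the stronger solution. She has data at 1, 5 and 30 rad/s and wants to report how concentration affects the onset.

**Question 1. Do her temperatures need correcting before she compares the solutions?**

No, she can use them as recorded. An offset arises during continuous heating when the sensor and sample follow the heater with different delays. The reading minus the sample temperature is then roughly the heating rate multiplied by the sample's lag time less the sensor's lag time, or r × (τsample − τsensor). A slow sensor could therefore make a transition appear too cool. Her readings were all taken after the fixture had settled, with the liquid enclosed between two surfaces at the same steady temperature. The heating rate was zero, so she has no reason to add a series of ramps.

**Question 2. How should she obtain and compare the onsets?**

She should plot G′ against recorded temperature for each solution at 5 rad/s. Next, she should draw the low-temperature baseline and find the first step at which G′ rises clearly above it and keeps rising. The onset lies between that step and the previous one. She should repeat this at 1 and 30 rad/s to confirm that frequency does not move it. Finally, she should subtract one solution's onset from the other's. A difference well beyond the step size and her repeatability can be read as a concentration effect. An earlier onset is reasonable in the stronger solution, where chains associate more readily.

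**Question 3. What belongs in her report?**

She should give both onsets, the concentrations, the frequencies, the step size and the settling criterion. She should call the values G′ onsets, because association can raise G′ before either gelation or clouding. Laboratories have not all seen the same behavior in these solutions, so she should check the trend with ordinary replicates and limit her conclusion to her own polymer. Her thermometer logs already document that the temperatures were steady.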